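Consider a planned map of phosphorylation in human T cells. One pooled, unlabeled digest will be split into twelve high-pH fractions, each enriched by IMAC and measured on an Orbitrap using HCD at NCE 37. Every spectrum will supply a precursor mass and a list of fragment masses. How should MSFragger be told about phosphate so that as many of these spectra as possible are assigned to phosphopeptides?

Search phosphate only as labile mass offsets, and remove it from the variable modifications. The settings follow from how the spectra form.

The precursor is weighed intact, so a peptide of mass M with n phosphates weighs M + 79.96633n Da. Allowing up to three gives offsets of 0, 79.96633, 159.93266 and 239.89899 Da on S, T and Y.

Collision at NCE 37 then strips much of the phosphate. A fragment that loses the whole addition appears unmodified, which labile mode accommodates. One that loses phosphoric acid is shifted by 79.96633 − 97.97689 = −18.01056 Da. Enter that fragment remainder and enable delta mass localization. Water loss has the same mass, so keep neutral loss removal on.

You might expect that also allowing variable phosphate could only help. Yet offsets alone give about 15% more label-free matches than that hybrid, for reasons still unsettled.

Finally, a summed offset carries the number of phosphates but cannot place them. Filter to 1% FDR, then localize with PTMProphet in lability mode, without the phosphoric acid neutral loss.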